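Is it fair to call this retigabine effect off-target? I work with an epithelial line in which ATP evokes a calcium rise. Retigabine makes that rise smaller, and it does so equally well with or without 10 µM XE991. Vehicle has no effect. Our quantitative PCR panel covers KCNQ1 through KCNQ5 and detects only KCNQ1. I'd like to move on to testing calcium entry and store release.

Yes, that is reasonable. You would need to hesitate if your cells contained Kv7.5, because 10 µM XE991 only partly inhibits those channels and retigabine can bring their current back above baseline, something it cannot do for well-blocked Kv7.4. But KCNQ1 encodes Kv7.1, which retigabine does not activate, so any unblocked channels offer no route to rescue.

Go ahead and compare responses with and without extracellular calcium. Experience with this drug pair varies among labs, so check with a quick recording that your line's Kv7 current stays suppressed.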